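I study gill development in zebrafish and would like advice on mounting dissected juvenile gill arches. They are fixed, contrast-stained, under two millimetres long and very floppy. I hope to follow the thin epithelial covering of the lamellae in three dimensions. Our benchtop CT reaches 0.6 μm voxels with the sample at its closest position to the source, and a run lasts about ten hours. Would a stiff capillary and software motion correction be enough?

They may hold the arch in place while its lamellae still bend. Ten hours of radiant heat at close range can distort such fine tissue, and neither prior settling nor motion correction reverses that. Your priority is a sleeve of reflective Mylar, which cuts the incoming heat with little X-ray loss.

If lamellar spacing matters, capture confocal images of unstained arches first, because preparation can shrink them. Lower each stained arch into freshly melted, barely warm cocoa butter in a 4 mm plastic straw. When it is firm, roll several layers of film around that section, anchor them out of view and test rotational clearance. Let the assembly stabilize, and look for movement between matching projections a few minutes apart. Thicken the sleeve or move outward if needed, then scan at about 0.6 μm.

Expect the fat to look featureless despite being crystalline, and begin by segmenting on grey level. Check the epithelium against stained sections.

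Experience with this shielding is sparse and comes from embryos, so assess it on a surplus arch, scanning with the sleeve before scanning without it.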